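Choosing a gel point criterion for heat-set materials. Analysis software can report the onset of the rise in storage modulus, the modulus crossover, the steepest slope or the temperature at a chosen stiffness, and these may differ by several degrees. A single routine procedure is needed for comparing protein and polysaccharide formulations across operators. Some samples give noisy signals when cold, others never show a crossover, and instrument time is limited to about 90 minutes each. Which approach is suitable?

Use the temperature at which G′ passes a fixed stiffness and stays above it. This avoids the noisy cold baseline, works without a crossover and leaves little to operator judgement. Report it as an apparent gelation temperature, since it depends on the method.

Choose the threshold from pilot runs on your weakest and noisiest samples. Try 10 Pa, checking that it is roughly ten times the noise, above every starting modulus and well below the weakest final gel. Interpolate on log G′ in a shared analysis template.

For the routine, equilibrate for 5 minutes at 20 °C, heat at 1 °C/min to 90 °C, and measure at 1 Hz and about 0.5% strain, confirmed to be within the linear range. That leaves 15 minutes for cooling, cleaning and loading. If this is too tight, use 2 °C/min throughout and accept some shift in temperature. Faster ramps usually read higher, but a cup and bob may read lower if its sensor trails the sample. This varies with the setup, so check once with a reference at several rates. Fix the geometry, hydration time and sample age, and seal exposed edges with light oil. Run three preparations per formulation, and have all operators measure a shared reference to establish the smallest meaningful difference.

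A fixed threshold tends to make stiffer formulations look earlier, so report final G′ alongside it and check whether the ranking survives halving and doubling the threshold. Record samples that never get there as “not reached”.

If starting or final moduli differ too much for one threshold, use the steepest slope of log G′ with fixed smoothing for the whole set. Onset is better for detecting first association when baselines are clean, while crossover suits samples that all begin as measurable liquids. Reserve the Winter-Chambon test, where tan δ becomes independent of frequency, for the few samples needing a true critical gel point.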